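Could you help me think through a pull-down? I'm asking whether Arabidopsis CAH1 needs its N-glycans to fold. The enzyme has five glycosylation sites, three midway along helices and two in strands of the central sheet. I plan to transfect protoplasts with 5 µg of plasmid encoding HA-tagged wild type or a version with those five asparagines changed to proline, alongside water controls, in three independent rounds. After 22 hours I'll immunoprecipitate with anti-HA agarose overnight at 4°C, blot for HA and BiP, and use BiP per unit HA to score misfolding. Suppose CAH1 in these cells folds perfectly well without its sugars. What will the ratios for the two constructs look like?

The mutant will almost certainly give a much higher BiP/HA ratio than wild type, even though the sugars are dispensable in your scenario.

The cause is the choice of proline. It lacks the backbone NH needed for hydrogen bonding in helices and sheets, and its ring restricts the backbone angles. One proline in a surface loop might be tolerated, but three in mid-helix and two in the central sheet are very likely to wreck the fold. BiP will bind the exposed hydrophobic segments, while wild type will show only the modest binding of molecules still folding. The mutant may also be partly degraded, giving a weaker HA band.

You would therefore see the same result whether or not CAH1 needs its glycans, and neither water controls nor replication can separate those explanations.

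Change the asparagines to glutamine instead, and ideally make a second construct with each site's serine or threonine changed to alanine. If both give ratios near wild type, that would support folding without glycans.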